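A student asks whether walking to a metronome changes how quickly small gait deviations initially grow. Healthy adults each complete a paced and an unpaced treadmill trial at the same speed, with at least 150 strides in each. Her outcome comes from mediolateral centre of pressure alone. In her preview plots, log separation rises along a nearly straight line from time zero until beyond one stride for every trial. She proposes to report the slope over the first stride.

**1. Which step matters most, and what does it show here?**

Check where the proposed window lies on the curves. A fixed window misleads when it takes in the plateau of one curve and only part of the rise of another. That can happen across force-plate signals, because vertical force bends at about 0.5–0.75 stride, mediolateral centre of pressure at about 1.5–2 strides, and anteroposterior centre of pressure later still. This student has one signal, and all her curves are still rising almost linearly at one stride. Her window samples the same phase throughout, so she should use it.

**2. How should she calculate the final values?**

She takes 150 unfiltered strides from every trial and spline-resamples them to 200 points per stride, so that record length is equal. She selects the delay at the first minimum of mutual information and checks the embedding dimension by false nearest neighbours, expecting about five.

Next she matches each embedded point to its closest neighbour in a different cycle and follows both forward. Averaging the natural logarithm of their distance over all pairs gives y(t), with t in strides. She fits y(t) = a + λt by least squares from t = 0 to t = 1. The slope λ is the short-term divergence exponent per stride. Finally, she draws each line over its curve to catch processing errors.

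**3. How should she compare and report them?**

She calculates the paced minus unpaced difference for each person and reports the mean difference with its confidence interval. Speed was matched, so it cannot explain a difference between conditions. Her report should state the signal, stride count, resampling, delay, dimension and window, and any published values she cites for comparison should come from matching methods. A larger exponent with the metronome can be read in the ordinary way, as faster initial divergence of mediolateral centre of pressure.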